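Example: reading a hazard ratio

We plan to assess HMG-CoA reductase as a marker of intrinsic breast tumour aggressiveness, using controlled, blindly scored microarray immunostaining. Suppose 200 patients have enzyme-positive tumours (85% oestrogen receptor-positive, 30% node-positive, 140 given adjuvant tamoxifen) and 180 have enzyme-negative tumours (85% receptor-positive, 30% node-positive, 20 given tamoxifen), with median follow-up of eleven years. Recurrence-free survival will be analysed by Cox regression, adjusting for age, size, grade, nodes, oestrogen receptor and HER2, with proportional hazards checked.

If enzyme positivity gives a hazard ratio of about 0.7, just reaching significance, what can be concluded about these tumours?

Before attributing this hazard ratio to tumour biology, I want to know what else separates the groups. Receptor and nodal status match, but tamoxifen was given to 140 of 200 enzyme-positive patients, or 70%, and only 20 of 180 enzyme-negative patients, or 11%. Treatment isn't in the model. Adjusting for oestrogen receptor won't account for it, because the receptor-positive patients in the two groups were treated so differently.

Is that imbalance large enough to matter? Tamoxifen lowers the recurrence hazard in receptor-positive disease by roughly 40% over the first decade. Assuming it went to receptor-positive patients and the enzyme has no effect at all, I get a relative hazard of about 1 − 0.70 × 0.40 = 0.72 in the enzyme-positive group and 1 − 0.11 × 0.40 = 0.96 in the enzyme-negative group. Their ratio is about 0.75. That is a rough estimate, but it accounts for nearly all of the proposed association. With 0.7 only just significant, even a much smaller correction would move the confidence interval across one. Blind scoring and a satisfactory proportional hazards check offer no protection against this.

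So I can conclude that the enzyme-positive patients had better recurrence-free survival as treated, but not that their tumours are intrinsically less aggressive. The likeliest explanation is their greater exposure to tamoxifen. I would adjust for or stratify by tamoxifen, include other adjuvant treatment, and examine the untreated patients separately, 60 enzyme-positive and 160 enzyme-negative, bearing in mind why they went untreated. I expect the hazard ratio to move towards one, roughly 0.9 to 1.0, and lose significance. The interval will be wide, so a modest real effect would remain possible and would need a larger untreated or uniformly treated cohort to establish.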